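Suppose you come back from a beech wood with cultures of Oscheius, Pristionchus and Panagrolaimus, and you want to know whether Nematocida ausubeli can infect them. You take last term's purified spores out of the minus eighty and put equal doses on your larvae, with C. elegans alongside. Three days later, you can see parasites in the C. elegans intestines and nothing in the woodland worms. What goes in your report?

Nothing final goes in yet. You've shown that those spores can infect a very easy host. Storage at minus eighty can take away their ability to infect a difficult one while your control goes on working. So you can't tell whether the worms are resistant or the spores have weakened.

Go back to a live infected culture. Get your larvae ready first, with at least two strains per species. Then purify, filter, count and plate, all in one day. Those spores never see the freezer. Dose the species equally, add a higher dose, and run C. elegans and spore-free plates too. Keep them at 23 degrees, look for meronts and spores around 72 hours, and check negatives again at 120.

If only fresh spores infect a species, call it weakly susceptible. If they also fail, say that you detected no infection under those conditions.

I should admit that the evidence here is thin. You can check it yourselves by trying one preparation on your poorest confirmed host, fresh and again after storage.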